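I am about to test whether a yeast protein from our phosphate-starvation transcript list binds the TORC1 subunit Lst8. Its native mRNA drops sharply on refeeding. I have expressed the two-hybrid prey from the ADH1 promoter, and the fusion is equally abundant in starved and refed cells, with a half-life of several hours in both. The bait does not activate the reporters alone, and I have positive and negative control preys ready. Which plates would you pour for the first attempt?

Pour ordinary dropout plates. I would add MG-132 and SDS if feeding caused the proteasome to remove a partner within minutes, because binding could then go unseen. Your fusion lasts for hours in refed cells, however, and its promoter bypasses the native transcriptional control.

Spot serial dilutions of the pair and both controls on medium that selects only for the plasmids, and on separate histidine and adenine selections. Read them after three days at 30°C. With similar growth on the plasmid-only plate, better selective growth than the negative control indicates an interaction.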